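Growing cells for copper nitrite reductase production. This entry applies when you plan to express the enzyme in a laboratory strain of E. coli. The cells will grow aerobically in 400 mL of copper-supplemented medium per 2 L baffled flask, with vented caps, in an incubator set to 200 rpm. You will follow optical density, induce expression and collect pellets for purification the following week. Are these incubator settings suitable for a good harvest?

A hasty decision to stop the shaker for the enzyme's sake would starve the culture of oxygen and reduce the harvest. Shaking does lower nitrite-reducing activity in sealed, anoxic ascorbate and phenazine assays of "Ca. Kuenenia" preparations, and it deserves checking when other enzymes are assayed that way. These flasks, however, hold cells growing in air, and no nitrite reduction rate is being measured.

1. Fill each flask with no more than 400 mL, so that the medium has room to swirl and take up oxygen.
2. Fit the vented caps, which admit air while keeping contaminants out.
3. Clamp the flasks securely and start the shaker straight after inoculation, since a standing culture soon uses up its dissolved oxygen.
4. Follow optical density and induce in mid-exponential phase, when the cells are actively making protein. Keep sampling stops brief to maintain aeration.
5. Return the flasks to the incubator at the construct's usual expression temperature. The induced cells still need oxygen, so shake at 200 rpm until harvest.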